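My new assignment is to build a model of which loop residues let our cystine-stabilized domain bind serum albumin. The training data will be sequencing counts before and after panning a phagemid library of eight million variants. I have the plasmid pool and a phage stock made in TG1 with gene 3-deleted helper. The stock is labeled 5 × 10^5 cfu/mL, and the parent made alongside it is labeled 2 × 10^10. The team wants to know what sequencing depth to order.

Depth has to wait, because a milliliter of this stock holds one infectious particle per sixteen variants. My model would largely learn sampling noise and survival during production. Harmful variants may have spread through TG1's F pili, although that explanation is unproven. I can check for suppression by seeing whether a mixed parent and library rescue falls far below the parent's expected contribution.

I will remake the stock in F-negative cells, electroporating the pool into DH5alpha that already carries the helper plasmid. Retention for an even pool is 1 − exp(−transformants/clones), so 24 million transformants should keep 95%. After recovery, I will grow them overnight at 32°C in an unbaffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin, then titer on TG1. Reaching 10^10 cfu/mL would give 1,250 copies per variant per milliliter. Selected phage go into TG1, and their plasmids return to the helper line for further rounds.

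I will check display, compare plasmid and phage sequences for losses, and set depth from the packaged diversity.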